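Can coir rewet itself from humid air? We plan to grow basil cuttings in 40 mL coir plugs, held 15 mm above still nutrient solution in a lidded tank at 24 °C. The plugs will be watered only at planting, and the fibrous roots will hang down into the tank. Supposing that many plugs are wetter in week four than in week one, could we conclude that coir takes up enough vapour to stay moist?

Best answer: Your inference requires that air be the only thing between plug and liquid, yet by week four something solid will span that space. Wet strands hanging side by side get pulled together by surface tension, and liquid climbs the narrow channels between them. The rise in millimetres is roughly 15 divided by the channel radius in millimetres, so a wettable channel of 0.5 mm radius lifts water 30 mm, twice your gap.

Your strands are the basil roots. If they carry solution upwards, you would credit vapour with water that arrived as liquid.

With chrysanthemums in peat, as few as three roots clinging together across 1–2 cm can hold a pot above 70% water by volume, although pots may fall below 30% before roots cross. Those figures come from one system, so for basil in coir this is a suspicion to test. Inspect the roots without lifting the plugs, since lifting can create bundles, and record whether each plug has no roots in solution, separate roots or a continuous wet bundle. Oven-dry some of each class, along with unplanted plugs from the same lid. Then separate the bundles under a few remaining plants. If roots supply the water, those plugs should dry relative to undisturbed neighbours in the same humid air.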